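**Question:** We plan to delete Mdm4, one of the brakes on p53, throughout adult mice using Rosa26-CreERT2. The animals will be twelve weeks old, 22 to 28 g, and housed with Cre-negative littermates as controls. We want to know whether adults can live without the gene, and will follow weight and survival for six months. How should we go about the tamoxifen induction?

**Best answer:** Notice that you will be loosening a stress response by means of a treatment that is itself a stress. When those coincide, an insult that normal animals shrug off can seriously injure the altered ones. Controls stay well because they lack the sensitivity, so all the damage gets credited to the gene.

For you, the sensitivity would come from less restrained p53, and the insult from the customary injection of oil into the abdomen. You could end up calling Mdm4 essential when its loss is survivable.

That is only a suspicion for your allele, resting on limited evidence from E3-dead MDM2. In those mice, intraperitoneal tamoxifen in oil can severely injure the gut in mutants alone, probably by stressing it as p53 accumulates. The same doses under the skin can be tolerated, with comparable recombination.

So pilot subcutaneous dosing, with protocol approval, in a few mutants and Cre-positive wild-type littermates. Give 3 mg on day 1 and 2 mg on days 2–4, weigh daily, and check deletion and gut histology 5 and 10 days after starting. If mutants sicken, compare routes at matched dose and recombination before blaming the deletion alone.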